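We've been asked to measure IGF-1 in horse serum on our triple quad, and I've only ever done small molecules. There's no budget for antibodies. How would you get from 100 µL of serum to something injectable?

I'd use acid-ethanol extraction, digest with trypsin and measure a peptide by MRM, much as you would a small molecule. The acid is essential because nearly all serum IGF-1 is held by binding proteins, and a plain crash loses much of it in the pellet. Mature horse and human IGF-1 are identical, so human standards work.

- Spike 100 µL of serum with 15N-labelled IGF-1 at about 200 ng/mL and equilibrate for 30 minutes. Heavy peptides are cheaper, but won't correct for extraction or digestion losses.
- Add 400 µL of ethanol/2 M HCl (87.5:12.5), leave for 30 minutes and spin at 14,000 g for 10 minutes.
- Neutralize 400 µL of supernatant with 160 µL of 0.855 M Tris base. Chill at −20 °C for an hour, spin again and dry the supernatant.
- Redissolve in 100 µL of 50 mM ammonium bicarbonate and check that the pH is about 8.
- Open the disulfides with 5 mM DTT (60 °C, 30 minutes), cool, then cap them with 15 mM iodoacetamide (30 minutes, dark).
- Digest overnight at 37 °C with 2 to 5 µg of trypsin. Acidify, desalt by reversed-phase SPE, dry and redissolve in 50 µL of 5% acetonitrile with 0.1% formic acid.

Inject 10 µL onto a 2.1 mm C18 column and run 5 to 40% acetonitrile with 0.1% formic acid over ten minutes. Skyline, which is free, will generate transitions. Monitor two peptides with three transitions each, remembering the cysteine modification.

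Calibrate from about 10 to 1,000 ng/mL in an albumin solution checked for IGF-1, and confirm spike recovery in horse serum. Use low-binding tubes and carrier protein in working standards, because dilute IGF-1 sticks to surfaces.

If throughput matters more, you can skip digestion and measure the intact 7.6 kDa protein after mixed-mode SPE. It fragments poorly, though, so first check your sensitivity with a neat standard.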